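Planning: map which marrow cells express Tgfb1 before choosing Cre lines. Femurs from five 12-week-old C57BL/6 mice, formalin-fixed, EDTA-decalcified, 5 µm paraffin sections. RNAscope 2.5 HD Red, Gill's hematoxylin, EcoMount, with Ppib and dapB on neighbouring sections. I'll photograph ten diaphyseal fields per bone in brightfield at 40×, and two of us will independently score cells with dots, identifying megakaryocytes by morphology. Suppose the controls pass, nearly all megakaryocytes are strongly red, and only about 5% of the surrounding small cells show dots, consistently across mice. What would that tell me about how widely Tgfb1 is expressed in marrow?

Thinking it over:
Before reading anything into that 5%, I should consider how a cell comes to be scored negative. Decalcification can cost RNA, but EDTA is gentle, and passing Ppib would exclude wholesale loss. Endogenous alkaline phosphatase or sticky megakaryocytes could give false red, but either would show with dapB. Sampling only the diaphysis limits what I can say about trabecular regions, though it hardly explains so many blank cells within my fields.

What bothers me more is that megakaryocytes and their neighbours are such unequal targets. A megakaryocyte is polyploid and presents a broad sheet of pale cytoplasm. At 30 µm across, its profile has roughly eighteen times the area of a 7 µm cell, so the transcript density that gives it twenty dots gives the neighbour about one. That neighbour is also mostly nucleus, and its single red dot must be seen against dark hematoxylin in tightly packed tissue. Many expressing lymphocytes and myeloid cells could therefore look empty. Two scorers and five mice would reproduce that bias faithfully, and Ppib could pass on the overall appearance of a section while being barely visible in its smallest cells.

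This matters for the Cre choice because small cells outnumber megakaryocytes by hundreds to one. A few transcripts apiece could make them the larger source of message, and I would have dismissed them. Fortunately, Fast Red fluoresces, so dots that are hard to see against the counterstain may be recoverable from the same slides.

I would read the result as showing that megakaryocytes carry abundant Tgfb1 RNA per cell, with 5% only a lower bound for everything else. I am confident that it cannot establish restricted expression, and think substantial undercounting is likely, though unproven. Before excluding any Cre line, I'll reimage the existing sections in red fluorescence, using dapB to set background, and score Ppib specifically in small cells to learn what fraction of them can report a transcript at all.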